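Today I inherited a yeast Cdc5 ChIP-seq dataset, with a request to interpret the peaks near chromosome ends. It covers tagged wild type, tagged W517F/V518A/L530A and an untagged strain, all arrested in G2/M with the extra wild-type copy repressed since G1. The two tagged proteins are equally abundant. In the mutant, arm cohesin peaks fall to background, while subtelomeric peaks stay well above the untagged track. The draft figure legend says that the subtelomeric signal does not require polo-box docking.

Could the remaining peaks be leftover docking? That would worry me with H641A/K643M, which changes only the phosphate pincer and keeps half or more of Cdc5's signal at cohesin sites. This strain, however, carries substitutions in the peptide-binding cleft, including the conserved tryptophan, and those nearly abolish docking in cells. The empty arm sites agree. The straightforward reading therefore holds, and I'll keep the legend. I'll show an arm region beside a subtelomere on the same scale, and leave open what produces the signal at the ends.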